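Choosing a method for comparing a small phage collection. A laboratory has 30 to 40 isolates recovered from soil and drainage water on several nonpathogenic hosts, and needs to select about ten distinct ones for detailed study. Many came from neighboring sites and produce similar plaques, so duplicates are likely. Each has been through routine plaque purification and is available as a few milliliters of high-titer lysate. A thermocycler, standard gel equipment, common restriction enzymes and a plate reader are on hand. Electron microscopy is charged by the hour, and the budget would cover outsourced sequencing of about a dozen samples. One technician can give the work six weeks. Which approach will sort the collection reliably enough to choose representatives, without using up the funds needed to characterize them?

Use restriction fingerprinting backed by host range, then sequence only the representatives.

Spend two weeks spotting dilution series on every host and extracting DNA from 1 mL of each nuclease-treated lysate. Over the next two, digest about 300 ng separately with two or three enzymes, such as EcoRI, HindIII and EcoRV, and run 0.8% gels with uncut controls. Heat digests at 75 °C for ten minutes and chill before loading to separate cohesive ends. Rerun apparent matches side by side, and treat identical patterns and host ranges as duplicates.

Uncut DNA may be modified, so it doesn't establish a match. For those isolates, or poor yields, use RAPD PCR in duplicate with a host DNA control.

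Sequence ten from different groups, keep two slots for ambiguous cases, and reserve microscopy for the final set. Check each assembly for a second genome, since a plaque-purified stock can still hold two phages and show their combined fingerprint and host range. Separate and retest any mixture.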